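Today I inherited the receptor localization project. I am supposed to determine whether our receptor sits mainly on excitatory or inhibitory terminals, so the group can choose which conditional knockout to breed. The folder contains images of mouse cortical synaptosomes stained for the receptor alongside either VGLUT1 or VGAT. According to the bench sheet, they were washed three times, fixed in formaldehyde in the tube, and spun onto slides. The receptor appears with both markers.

Before I commit us to months of breeding, I need to know that each spot is one terminal. An inhibitory terminal stuck to a receptor-bearing excitatory one would look positive. Formaldehyde itself clumps these suspensions, and going colder or shorter with a glycine stop won't rescue it. Deleting obvious blobs would still leave doublets.

I'll start over in ice-cold PBS without Tris and use ethylene glycol bis(succinimidyl succinate), or EGS, freshly made in dry DMSO. The sample gets 2–2.5 mM for 10 minutes, followed by 50 mM glycine at pH 7.0 for 30 minutes at 4°C, which shuts EGS down for good. An hour on positive polylysine glass will capture the negative particles without my spinning or crosslinking them there.

Those washes worry me too. Pelleting and standing aggregate even unfixed material, so I'll minimize both.

Nobody knows how many aggregates survive this procedure. After validating the antibodies, I'll put VGLUT1 and VGAT on the same coverslip. They should rarely coincide, and if they often do, I can't assign the receptor yet.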